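Trypsin's job in proteomics is to cut proteins into peptides that a mass spectrometer can identify. When protein is clumped on silica beads, an overnight digest at room temperature identifies fewer proteins than a brief hot one with heat-stable enzyme, possibly because the clumps stay closed without heat.

Transport researchers chemically tag a site on the inner face of a membrane protein to see whether binding stops. Even abundant reagent can seem only partly effective, because too little crosses the membrane. Enough detergent reveals the full effect. In both cases, plenty of reagent is no guarantee of contact.

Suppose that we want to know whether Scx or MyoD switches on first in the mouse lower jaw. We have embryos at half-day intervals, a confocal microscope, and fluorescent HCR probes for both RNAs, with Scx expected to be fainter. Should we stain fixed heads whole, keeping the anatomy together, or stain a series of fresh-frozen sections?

The first option asks a reagent to travel through packed material before it can report anything. Targets that it misses are scored as absent, and scarce ones drop out first. Here the probes correspond to the trypsin or the tag, and the jaw's dense tissue may be the clump or the membrane. That explanation is unproven, but whole mounts do miss early jaw Scx, giving MyoD an apparent day's lead.

Take the sections, since neither heat nor detergent is an established fix here. Freeze the heads unfixed, cut 12–20 µm slices through the entire jaw, and fix them on the slide. Apply both probe sets at 4–16 nM, with Scx in a channel with little autofluorescence. Include every stage that looks blank in whole mount, even if added probe lights up the limbs, and date each gene by its earliest reproducible signal above no-probe controls.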